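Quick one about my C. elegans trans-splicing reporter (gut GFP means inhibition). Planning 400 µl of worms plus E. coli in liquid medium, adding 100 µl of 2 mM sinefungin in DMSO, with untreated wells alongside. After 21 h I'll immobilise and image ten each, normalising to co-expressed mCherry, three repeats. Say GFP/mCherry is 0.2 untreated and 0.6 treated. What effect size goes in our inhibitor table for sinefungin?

The ratio is threefold, but check the solvent first. Adding 100 µl to 400 µl gives 400 µM sinefungin in 20% DMSO, roughly ten times what worms comfortably tolerate. After 21 h, expect them to be dead or badly damaged. Dying guts autofluoresce, and stress can alter RNA processing and mCherry, so GFP/mCherry could rise without any drug effect. Your untreated wells contain no DMSO and can't separate these explanations.

Instead, add 10 µl of 20 mM stock to 490 µl, include 2% DMSO controls, and check movement before immobilising. No sinefungin effect size should go in the table until you have that solvent-matched comparison.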